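Dear colleague,

A crab physiologist would naturally assume that an organ yielding less hormone after the molt has released it. But one molting hormone sits in small regions that are easily lost when the fragile organ is dissected, while an evenly spread control peptide barely changes. A control vouches for recovery only if it goes wherever the target goes. Now consider your plan.

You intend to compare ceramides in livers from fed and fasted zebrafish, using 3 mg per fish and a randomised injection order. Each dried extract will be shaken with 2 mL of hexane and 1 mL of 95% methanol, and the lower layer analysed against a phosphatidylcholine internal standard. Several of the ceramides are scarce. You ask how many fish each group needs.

Your hexane is the tissue left in the crab, and phosphatidylcholine is the reassuring control, since it stays in methanol. Any ceramide that leaves will go uncorrected, and extra fish won't restore peaks that become undetectable.

In mouse pancreas extracts, ceramides of all chain lengths are very sensitive to water in this partition. Relative to anhydrous methanol, they lose about a quarter of their signal at 2% water and over half at 5%. I suspect the same of your livers.

Before counting fish, add a deuterated ceramide ahead of extraction. Partition pooled liver extract in triplicate at 0%, 2% and 5% water, analyse both layers, and choose the least water that clears enough fat. Try 2% first, as in pancreas it removes most triglycerides and cholesteryl esters while retaining phospholipids and hexosylceramides. Then estimate your group size from individual fish prepared that way.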